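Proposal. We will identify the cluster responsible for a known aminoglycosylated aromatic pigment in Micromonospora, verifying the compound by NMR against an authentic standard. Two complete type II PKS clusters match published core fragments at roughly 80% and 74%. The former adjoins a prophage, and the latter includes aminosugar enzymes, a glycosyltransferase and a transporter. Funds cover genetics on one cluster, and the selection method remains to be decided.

Review. Misidentifying the pigment is no real concern, given the NMR comparison.

The choice, though, is among candidates whose scores come from machinery common to their class. Such scores probably trace evolutionary history more than final structure. In Streptomyces, the true producer can rank lower on every core gene. Following the numbers here could spend your only knockout on the cluster by the prophage, although the other better explains the sugar.

Results elsewhere are mixed, and for Micromonospora this is a suspicion to test. Search the whole genome by tblastn with characterized enzymes for the pigment's particular sugar. If a complete set lies only in the 74% cluster, propose that it builds the entire pigment, without reserving the backbone for its rival. Compare expression of both under producing and nonproducing conditions, then commit the funds to ketosynthase inactivation and complementation in the one that tracks the pigment.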